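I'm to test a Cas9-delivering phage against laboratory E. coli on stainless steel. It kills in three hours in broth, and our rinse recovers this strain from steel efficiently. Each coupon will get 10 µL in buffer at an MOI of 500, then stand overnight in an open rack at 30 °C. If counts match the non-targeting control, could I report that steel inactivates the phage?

Poor recovery is the usual objection to coupon counts, but our rinse takes care of that.

What bothers me is that the victim has to do the work. With any such agent, survival can mean either that the agent was damaged or that the cells were too inactive to respond. My droplets will probably evaporate well within three hours, so I could blame the steel for a phage that injected its DNA perfectly well.

On mouse skin, liquid doses against Staphylococcus aureus dry in around 15 minutes and can fail entirely at this MOI, probably because expressing Cas9 takes hydrated cells. I can only suspect the same on steel, but that is enough to rule out the proposed claim.

I'll add coupons that receive the dose in about 40 µL of hydrogel, verified as harmless to phage and strain, with their own non-targeting control. I'll confirm that they stay moist for at least three hours, well past adsorption, and cover them if necessary. If the vehicle is at fault, killing should appear under gel on the very same steel.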